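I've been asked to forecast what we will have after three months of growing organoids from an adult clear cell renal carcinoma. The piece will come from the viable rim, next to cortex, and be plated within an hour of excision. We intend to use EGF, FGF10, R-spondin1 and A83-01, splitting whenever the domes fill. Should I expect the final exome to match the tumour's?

Deterioration in transit is the familiar fear, but plating within an hour makes that unlikely to matter.

What catches my attention is tissue from a boundary, followed by prolonged growth in conditions meant to suit everything. Two populations need only differ modestly in growth rate for their proportions to shift greatly over time. A supplement is therefore not harmless merely because my cells tolerate it.

The rim will probably contribute normal tubules. Their organoids grow better with R-spondin1 and A83-01, whereas adult renal carcinoma organoids form without either. I can't say whether normal cells will take over this particular culture, but that is the likely direction of any error. Mutant allele fractions would fall and the copy number profile would flatten. I might then conclude that the tumour had shed its alterations, when I was sequencing more and more kidney.

Could I select by withholding EGF, given the autocrine ligands that follow VHL loss? That would probably cost me the line, since only an occasional tumour grows without it. Why the genetics mislead here remains unknown.

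My forecast is that a match is doubtful under the present plan. I'll recommend retaining 50 ng/mL EGF and excluding R-spondin1 and A83-01 from the outset. I'll also request separate normal cortex, so that both tissues can be tested with each factor withdrawn in turn. A useful omission should preserve the tumour's two-week count and reduce the normal one. Because the expected protection is inferred from separate cultures, I won't promise purity, and will track 3p loss and any VHL mutation at each split before ordering the exome.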